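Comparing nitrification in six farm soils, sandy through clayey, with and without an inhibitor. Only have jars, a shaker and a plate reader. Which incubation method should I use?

I'd use a static aerobic incubation of moist soil in jars for 28 days. It preserves the differences in aeration and inhibitor sorption between sands and clays, which a shaken slurry partly erases.

- Sieve fresh soil to 2 to 4 mm and pre-incubate it for a week, since air-drying sets the nitrifiers back.
- Use 20 g dry equivalent per jar, with three or four replicates and separate jars for each sampling date. Compare no addition, ammonium alone, and ammonium plus inhibitor.
- Add ammonium sulfate at 100 mg N per kg. Typical inhibitor rates are 10% of added N for DCD or 1% for DMPP.
- Bring each soil to 55 to 60% of its own water holding capacity, counting the treatment solutions. Keep jars loosely covered in the dark at a steady 20 to 25 °C, topping up by weight twice weekly.
- On days 0, 3, 7, 14, 21 and 28, shake with 100 mL of 2 M KCl for an hour, then filter. Extracts can be frozen.
- Measure ammonium by the salicylate method at about 650 nm, and nitrate plus nitrite by vanadium chloride and Griess reagent at 540 nm, with standards made in the same KCl.

Calculate rates from the linear part of nitrate accumulation, and express inhibition as the percentage drop from the ammonium-only rate. Rely on nitrate because clays can fix ammonium, and record pH because it often explains more than texture. A one-week pilot is worthwhile, as an active soil can exhaust its ammonium between samplings and make the inhibitor look weaker than it is.

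Choose the shaken slurry if you only want potential rates or a quick inhibitor screen. Shake 15 g of soil in 100 mL of 1 mM phosphate buffer (pH 7.2) containing 1.5 mM ammonium at 180 rpm, sampling at 2, 4, 22 and 24 hours. It won't tell you how long the inhibitor lasts.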